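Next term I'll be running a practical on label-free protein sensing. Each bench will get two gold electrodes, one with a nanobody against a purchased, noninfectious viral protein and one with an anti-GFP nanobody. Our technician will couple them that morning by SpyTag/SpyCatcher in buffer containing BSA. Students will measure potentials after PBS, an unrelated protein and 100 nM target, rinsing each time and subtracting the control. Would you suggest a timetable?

Move the coupling to the previous day. On fresh electrodes, the unrelated protein will lift the anti-GFP potential despite the BSA and an apparently clean rinse. Students would subtract that lift and see a fall resembling binding, with no warning from their protein-free PBS reading.

**The day before class,** have your technician couple the electrodes and rinse them with coupling buffer and 1× PBS. Both kinds then go into 10 nM lysozyme in 1× PBS at 4 °C overnight. This suppresses the unwanted response and leaves the target detectable.

**In the first hour,** students wash with 1× PBS and incubate a 1× PBS blank for 15 minutes. They then wash and take baselines in 0.001× PBS.

**In the second hour,** they apply the unrelated protein and then the target, each in 1× PBS for 15 minutes at room temperature, mixing every 5 minutes. After each, they wash and read in 0.001× PBS.

**To finish,** have them graph both electrodes before subtracting, pool the class's control responses, and draw the detection line three standard deviations beyond that mean.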